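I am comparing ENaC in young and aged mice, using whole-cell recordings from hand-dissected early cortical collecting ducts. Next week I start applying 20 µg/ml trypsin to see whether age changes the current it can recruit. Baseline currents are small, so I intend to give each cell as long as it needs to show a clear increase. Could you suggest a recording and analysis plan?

Give every cell equal time. These currents increase even without trypsin, so waiting can manufacture a response, whereas true activation typically wanes after peaking at 3–5 minutes.

Alternate amiloride washout and block in continuous two-minute cycles, starting trypsin at zero. Divide the amiloride-sensitive current at +3 minutes by that at −1 minute. Do likewise in separate cells given a sham solution change, then subtract their mean ratio from each treated ratio within each age group. Only one laboratory's work supports this timing, so verify it with a few preliminary recordings.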